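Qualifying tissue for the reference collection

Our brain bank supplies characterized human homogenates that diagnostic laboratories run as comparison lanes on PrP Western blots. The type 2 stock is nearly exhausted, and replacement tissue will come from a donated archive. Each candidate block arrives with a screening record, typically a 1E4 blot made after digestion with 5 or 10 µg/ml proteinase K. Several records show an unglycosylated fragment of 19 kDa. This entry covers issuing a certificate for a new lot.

1. Enter each candidate as "type undetermined", copying the fragment size, antibody and digestion conditions from its record. Under these screening conditions, both type 1 and mostly protease-sensitive abnormal PrP can produce 19 kDa. Too little enzyme can therefore lower the apparent size, and a mislabeled standard would pass that error to every recipient.

2. Incubate equal portions with 0, 5, 10, 25, 50 and 100 µg/ml proteinase K for one hour at 37 °C. This step matters most, because the 21 kDa fragment of type 1 may dominate only above 25 µg/ml.

3. Take established type 1, established type 2 and non-CJD homogenates through all six doses. Never let one candidate serve as another's standard. The negative is needed because even non-CJD brain can leave a faint band on overexposed film.

4. Develop matching blots with 1E4 and 3F4, so that certification does not depend on one antibody's preference for a fragment.

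5. Mark the doses at which established type 1 gives 21 kDa, established type 2 gives 19 kDa and the negative gives nothing. Certify from these lanes alone, usually 50 µg/ml and higher.

6. Accept a lot as type 2 when 19 kDa remains in those lanes with both antibodies. Catalog it as type 1 when 21 kDa replaces that band. Replacement does not demonstrate mixed types, but survival of both bands suggests a mixture, which is unsuitable as a standard.

7. Withhold any lot that fades around 25 µg/ml and is negative with 3F4. Investigate protease-sensitive PrP^Sc through PRNP sequencing, immunohistochemistry, thermolysin histoblotting or phosphotungstate enrichment with and without digestion, using non-CJD comparisons. A five-step 1E4 ladder points instead toward variably protease-sensitive prionopathy.

8. Attach the whole series to the certificate. The shift is sparsely documented, and the dose needed may depend on enzyme activity, buffer and tissue load, so recipients should confirm their own working range.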